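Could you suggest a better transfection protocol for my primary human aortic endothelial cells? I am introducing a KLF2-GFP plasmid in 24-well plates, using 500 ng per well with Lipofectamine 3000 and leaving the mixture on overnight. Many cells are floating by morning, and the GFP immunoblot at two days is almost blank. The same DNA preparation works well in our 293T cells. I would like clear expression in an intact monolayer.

Overnight complexes probably explain the floating cells. The weak band likely also reflects DNA sensing, in which cGAS–STING activates TBK1 and IKKε and the resulting interferon response suppresses your transgene. Extra DNA is an unreliable remedy, so block those kinases temporarily, using complete medium throughout.

1. Seed 40,000 cells per well a day ahead.
2. Cut DNA to 100 ng per well, or 2.5 µg per million cells. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to 5 µM, followed immediately by the complexes.
4. Rinse at 4 hours and **refeed with 5 µM MRT67307**. Omitting this second dose loses the benefit.
5. Wash the inhibitor out at 24 hours, and lyse at 48.

Expect roughly four to five times the protein of a matched inhibitor-free well, and confirm that by blotting. Count green cells too, because the evidence rests mainly on bulk protein and does not establish the fraction transfected.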